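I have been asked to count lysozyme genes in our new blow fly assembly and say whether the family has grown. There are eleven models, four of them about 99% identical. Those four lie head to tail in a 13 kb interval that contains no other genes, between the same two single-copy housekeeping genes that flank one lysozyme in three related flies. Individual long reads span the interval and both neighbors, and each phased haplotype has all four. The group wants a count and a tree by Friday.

My first question with copies this similar is what the repeated unit is. If it were a long block with the same neighboring genes recurring at each locus, I would have to consider a large integrated DNA virus. Those can carry a host-like gene, complete with introns and motifs, and add one apparent paralog per insertion. I would then reconstruct the block and compare its copy number with the gene count.

Here, all four copies fit into 13 kb, so the unit is only about 3 kb and holds one gene. Ordinary host genes sit on either side, in the same order as in the relatives. There is no room for a large viral element and nothing to reconstruct. This is a host tandem array, and the usual analysis applies.

1. I will check all eleven models for complete reading frames, sound splice sites and expected motifs, correcting split models and listing pseudogenes separately.

2. I will count loci on one haplotype. The spanning reads and phasing already establish that the four are distinct loci. For the other seven, I will use position and depth to make sure that no allele is counted twice.

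3. I will collect lysozymes from the three relatives with the same search settings, so that annotation differences do not look like gains.

4. I will align the sequences, build a gene tree and reconcile it with the species tree. If the ancestral locus held one gene, four copies imply a net gain of three.

5. I will be cautious about dating that gain, because gene conversion can keep older tandem copies nearly identical.

Provided the models hold up, all four go into Friday's table as host paralogs, and I will describe the locus as a tandem expansion.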